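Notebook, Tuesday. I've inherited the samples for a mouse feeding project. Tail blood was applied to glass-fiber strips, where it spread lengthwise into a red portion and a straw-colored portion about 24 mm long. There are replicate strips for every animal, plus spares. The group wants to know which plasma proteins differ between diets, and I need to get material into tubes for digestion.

I'm tempted to snip wherever looks clean, but the 5 mm nearest the cells can give roughly twice the yield, with a mild downward slope afterward. Uneven cutting could mimic a diet effect. I'll remove that band and digest the next 15 mm intact.

If a replicate's proteins all move together, I'll divide its responses by its total protein and multiply by the across-strip mean total. I'll keep uncorrected numbers, since diet might change total protein itself.

This window is unproven in mice, so I'll check the spares in 5 mm steps first.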